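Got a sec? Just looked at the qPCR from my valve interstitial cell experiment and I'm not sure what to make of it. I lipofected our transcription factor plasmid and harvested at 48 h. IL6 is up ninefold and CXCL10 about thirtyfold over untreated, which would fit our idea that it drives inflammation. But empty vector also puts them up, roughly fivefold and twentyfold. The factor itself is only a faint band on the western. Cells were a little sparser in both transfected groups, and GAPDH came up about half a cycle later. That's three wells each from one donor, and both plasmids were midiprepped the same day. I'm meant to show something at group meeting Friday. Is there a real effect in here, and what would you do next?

There may be a small effect of your factor, but this experiment can't show it. Most of the induction looks like a response to transfection, since cytoplasmic plasmid DNA triggers cGAS/STING and interferon signalling, with CXCL10 a classic readout. Against empty vector, you have only 1.8-fold for IL6 and 1.5-fold for CXCL10 in one donor, which prep differences could explain. The sparser cells and later GAPDH suggest mild toxicity, and the faint band may mean few cells express the factor, or that the interferon response is suppressing it.

I'd next run one diagnostic plate with untreated cells, lipid alone, both plasmids without lipid, and both complexed at your usual and half dose. Include a GFP well for efficiency, harvest at 24 and 48 h, and add IFIT1 and a second reference gene such as RPLP0.

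- If only complexes induce the genes, including IFIT1, DNA sensing is the likely cause. Use the lowest workable dose and change the medium after 4 to 6 h.
- If plasmid alone induces IL6, suspect endotoxin, which these cells respond to. Remake both preps with an endotoxin-free kit.
- If lipid alone does it, reduce the amount or change reagent.

If the background persists or few cells are green, switch to lentivirus, ideally inducible, and let the cells recover for a week before assaying. Modified mRNA is a good alternative for short experiments. The TBK1/IKKε inhibitor MRT67307 can raise plasmid expression in endothelial and smooth muscle cells, but I'd avoid it here because it acts on the signalling you are measuring. Knocking down the endogenous factor, with and without TNF stimulation, would also test your idea. Whichever works, repeat it in at least three donors.

For Friday, plot all three groups with individual wells, alongside the western, and present it as a pilot showing that delivery itself is inflammatory. If you have cDNA left, run IFIT1 and a known target of your factor now, to see whether interferon signalling is on and whether the factor is active.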